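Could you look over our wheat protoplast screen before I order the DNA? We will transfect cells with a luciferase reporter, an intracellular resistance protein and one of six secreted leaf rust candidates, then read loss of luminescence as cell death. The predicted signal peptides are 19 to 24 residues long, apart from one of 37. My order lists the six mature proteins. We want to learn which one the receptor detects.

Order each complete spliced coding sequence, from start to stop, so that you can test the full-length protein beside truncations made by PCR. Luminescence cannot distinguish an unrecognised candidate from a badly trimmed one. A prediction of 37 residues may overshoot, and losing just a few residues needed for stability or recognition can abolish the response. Full-length constructs alone are also unsafe, because some effectors work only without their signal peptide.

Make both forms of all six, and run a second cleavage predictor. Add staggered deletions wherever the programs disagree or the prediction exceeds about 30 residues. For your long candidate, remove 20, 26, 32 and 37 residues, and include any alternative predicted site. To remove k residues, put a start codon before coding nucleotide 3k + 1.

Transfect each version in the same vector, with and without the receptor, alongside a known recognised pair. Reproducible, receptor-dependent signal loss with any version supports recognition. These lengths rest on limited evidence from leaves, so let your own panel show which work.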